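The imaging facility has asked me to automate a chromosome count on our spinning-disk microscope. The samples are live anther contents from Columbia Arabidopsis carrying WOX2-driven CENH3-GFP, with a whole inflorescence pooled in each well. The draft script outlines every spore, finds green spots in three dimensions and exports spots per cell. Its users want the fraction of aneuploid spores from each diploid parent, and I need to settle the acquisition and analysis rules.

Pooling mixes developmental stages, so the script needs a stage filter before it counts anything. A spot detector will happily accept the green autofluorescent dot found in meiocytes, tetrads and young spores. That dot needs no transgene and persists to the mid-uninucleate stage, while WOX2-driven centromere signal appears later. Unfiltered data could thus have a false peak at one chromosome, whichever microscope collects them.

I will admit only late uninucleate cells, using large size, a vacuole and one decondensed nucleus as criteria, and review the selections by eye. Cells with mitotic doublets must go, as must older pollen, whose nuclei resolve poorly.

Experience with this window varies between labs, so I will set the filter using individually staged buds from reporter and nontransgenic diploids, at the same laser power and exposure. Accepted nontransgenic cells should return zero spots.

Stacks must span the nucleus, with a target of at least 100 accepted spores in each of three replicates. I will flag oversized spots as possible mergers and export full distributions beside the normal diploid's. Low counts will remain provisional until checked by meiotic spreads.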